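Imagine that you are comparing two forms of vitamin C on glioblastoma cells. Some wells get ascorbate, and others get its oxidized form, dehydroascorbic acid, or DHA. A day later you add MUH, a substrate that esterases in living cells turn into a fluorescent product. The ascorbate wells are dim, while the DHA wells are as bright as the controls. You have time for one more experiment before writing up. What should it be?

Most of you will want to confirm the dramatic drop. Spend your effort on the wells where nothing seemed to happen.

Brightness tells you total enzyme activity, and it stands for cell number only if activity per cell holds steady. With millimolar DHA, a well can be short of up to about half its cell protein and still glow normally. Ascorbate looks toxic by fluorescence, protein and counts alike, so checking it would only give you false confidence about DHA.

So read MUH again, then immediately wash those very wells and fix them in cold 10% trichloroacetic acid. Stain the protein with 0.4% sulforhodamine B, rinse, dissolve the dye in Tris base, and read absorbance at 520 minus 620 nanometers. Subtract blanks, express both assays as percentages of untreated cells, and count cells in parallel wells.

If protein and counts fall, believe them: DHA is active, though weaker than ascorbate. To say it kills, you also need a dead-cell stain. We know this from only a few glioblastoma lines, so let your own counts tell you whether it applies.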